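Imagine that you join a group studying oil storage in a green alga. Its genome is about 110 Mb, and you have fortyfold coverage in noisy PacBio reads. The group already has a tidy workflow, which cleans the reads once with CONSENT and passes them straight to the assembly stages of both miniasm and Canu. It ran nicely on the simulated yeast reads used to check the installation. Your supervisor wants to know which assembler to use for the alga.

First, reroute the workflow so that Canu receives raw reads and corrects them itself. Otherwise you may be measuring a bad pairing of tools and blaming the assembler. On a genome this large, putting CONSENT in place of that stage can cost you ten- to thirtyfold in NGA50, our measure of correctly aligned contiguity. Something like a third of the sequence can vanish, while miniasm does perfectly well on identical input.

Why did the installation check look fine? A small genome can conceal the incompatibility, and simulated reads can even reverse which assembler comes first.

Next, give miniasm two chances, one with corrected reads and one with raw reads and polishing afterward, because early correction can shorten its contigs too.

Now judge all three pipelines on the actual algal reads. Look at contiguity, structural errors and base accuracy. Add up all the contigs, then just those longer than 50 kb, and ask whether each sum approaches 110 Mb. This warning rests on narrow evidence, and those sums are how you find out whether it applies to your organism.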